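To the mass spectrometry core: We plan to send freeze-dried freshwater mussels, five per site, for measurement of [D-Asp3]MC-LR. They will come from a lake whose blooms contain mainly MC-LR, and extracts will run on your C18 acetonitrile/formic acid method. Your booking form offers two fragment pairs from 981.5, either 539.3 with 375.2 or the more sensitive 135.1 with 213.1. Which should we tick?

Thanks for asking. You want one minor compound from a mixture of related ones, so what matters is whether anything else could give the same signal. When it can, the two merge and the intended compound gets the credit. Something similar can happen on mouse brain blots, where a band possibly due to tau sits almost exactly where an amyloid oligomer is expected, and could swell the oligomer estimate.

Your extra band would come from dmAdda isomers, which lack an Adda backbone methyl and can occur alongside MC-LR. Whether mussels retain them is only a suspicion, but if they do, you could overstate how much [D-Asp3]MC-LR the animals accumulate.

Please tick the first pair. Those isomers can coelute with your analyte and share 135.1 and 213.1, raising the result while retention and ion ratio look fine. The first pair locates the missing methyl, so we will quantify on 981.5 → 539.3 and qualify on 375.2, concentrating the extracts if needed. Send one spare sample for a pilot. We will also monitor the 14 Da shifted ions, 553.3 and 361.2, which should appear together under your peak if the isomers are there.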